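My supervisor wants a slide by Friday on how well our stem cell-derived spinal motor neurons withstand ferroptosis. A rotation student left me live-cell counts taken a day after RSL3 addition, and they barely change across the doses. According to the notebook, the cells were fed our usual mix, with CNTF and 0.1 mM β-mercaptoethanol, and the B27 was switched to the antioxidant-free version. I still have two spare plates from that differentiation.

Flat counts can come from sensitive neurons, because β-mercaptoethanol can block RSL3 killing even though GPX4 lies downstream of cysteine supply. Switching the B27 left that thiol in place. Before writing "resistant," I will repeat the 24-hour titration on the spare plates with and without it, changing the medium completely and making dilutions to match. Each condition gets its own vehicle control, which must stay healthy. I will compare EC50 values and judge sensitivity from the curve lacking β-mercaptoethanol. Results elsewhere conflict, so this pairing will show whether our cells are affected.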